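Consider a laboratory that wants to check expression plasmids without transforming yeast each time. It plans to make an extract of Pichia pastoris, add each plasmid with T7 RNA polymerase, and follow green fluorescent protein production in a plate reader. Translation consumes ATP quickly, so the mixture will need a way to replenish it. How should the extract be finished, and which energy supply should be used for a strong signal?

Stop after clarification, skipping gel filtration and dialysis, and supply fructose-1,6-bisphosphate. In crude Pichia extract, it gives roughly double the protein obtained with creatine phosphate and creatine kinase. Desalting first and then comparing fuels would hide this option, since creatine phosphate is the expected winner in filtered extract. The column may cause that reversal, although differences in reporter, readout or batch could also explain it. Build the reaction around 35% crude extract, 40 mM fructose-1,6-bisphosphate and 7.6 mM magnesium acetate, and leave out NAD, because adding it reduces yield.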